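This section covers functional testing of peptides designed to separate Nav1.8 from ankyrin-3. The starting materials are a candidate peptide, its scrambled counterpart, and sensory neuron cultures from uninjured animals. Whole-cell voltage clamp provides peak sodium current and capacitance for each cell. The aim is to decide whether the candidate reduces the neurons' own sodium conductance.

1. Allocate most cells to cAMP-stimulated peptide and scramble groups, with smaller resting groups. Testing only at rest misses active peptides, probably because ankyrin chiefly retains channels newly delivered during sensitization.
2. Apply peptides 24 hours ahead, at a concentration that stimulated cells tolerate, so that binding is already disrupted.
3. **Immediately before recording, stimulate with 250 µM 8-Br-cAMP for 30 minutes at 37°C.** This exposes the dependence on ankyrin. Stagger coverslips because it may fade.
4. Patch neurons under 30 µm in sodium-isolating solutions with 500 nM tetrodotoxin to isolate resistant current. From −70 mV, apply 100 ms steps from −60 to +60 mV in 10 mV increments.
5. Correct for driving force using Gmax = Imax/(Vtest − Vrev), where Imax is peak current density, Vtest is its test voltage, and Vrev is sodium reversal.
6. Verify that stimulation raised scramble conductance. Otherwise, a negative result is uninterpretable.
7. Accept activity if the culture-adjusted confidence interval shows a reduction against stimulated scramble. Expect roughly a third less, but calibrate locally because evidence is sparse.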